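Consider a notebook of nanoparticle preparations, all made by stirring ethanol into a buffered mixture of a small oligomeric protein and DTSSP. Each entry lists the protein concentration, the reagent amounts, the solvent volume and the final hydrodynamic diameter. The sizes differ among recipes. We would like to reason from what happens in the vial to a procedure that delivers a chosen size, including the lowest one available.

Begin with assembly. Ethanol lowers protein solubility, so molecules gather into clusters. Some contacts persist and others come apart, and the final size reflects that balance.

Next, add a reagent that joins amines. Links within a cluster stabilize it, which suggests that more DTSSP should arrest growth. However, links can also form between touching clusters and prevent them from separating. If these dominate, diameter rises with dose. This mechanism is untested, and the trend is known for only one protein with DTSSP.

To compare entries, express the dose per subunit. Protein concentration in mg/mL divided by subunit mass in kDa gives subunit concentration in mM. Therefore:

Molar excess = DTSSP (mM) × subunit mass (kDa) / protein (mg/mL).

If size rises with this excess during assembly, the minimum lies at zero. Fixation must then wait until the particles are dispersed in water-based buffer.

Accordingly, take 1 mL of crosslinker-free protein at 3 mg/mL in PBS. Deliver four volumes of absolute ethanol at 1 mL/min, at room temperature and 600 rpm. Collect at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer. Now stir with 5 mM DTSSP for an hour at 4 °C. Follow with 30 mM Tris, pH 7.4, for 15 minutes, collect at 20,000 × g for 30 minutes at 4 °C, and redisperse by sonication.

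The argument supplies no slope and says nothing about doses added after assembly. To reach larger sizes, plot diameter against early excess for replicate batches at 4:1 ethanol, including zero. Try a lower and a higher solvent ratio to verify that its influence is weak.

Finally, check the assumptions. Use one aqueous buffer for sizing, exclude clumping by electron microscopy, and confirm dissociation on a reducing gel. If recovery shows that unfixed cores dissolve, the practical minimum is the lowest early dose that retains them.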